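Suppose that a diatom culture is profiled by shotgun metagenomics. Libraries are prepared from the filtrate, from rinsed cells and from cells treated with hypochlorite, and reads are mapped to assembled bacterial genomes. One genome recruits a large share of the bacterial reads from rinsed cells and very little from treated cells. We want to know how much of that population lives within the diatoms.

Let I and E be the taxon's internal and external genome copies in rinsed cells. Let a and b be the respective fractions still readable after treatment. Its recovery is then (aI + bE) ÷ (I + E).

Sequencing measures shares, so the treated-to-rinsed ratio is R = (aI + bE) ÷ [t(I + E)], where t is the surviving fraction of all bacterial DNA.

Reading R as I ÷ (I + E) assumes that a = 1, b = 0 and t = 1. None of these was measured. A small R can mean that I is zero, that an extracellular stage makes E large, or that bleach lowers a. Thus a real endosymbiont can drop from about a third of reads to under 5%. Replicates share the same unknowns.

Damage to internal DNA is only a hypothesis, drawn from one symbiont, so no value of a can be borrowed. Report both shares and call the taxon closely associated, with location unresolved. Resolve it by taxon-specific fluorescence in situ hybridization, using an antisense control and orthogonal confocal views of many diatoms.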